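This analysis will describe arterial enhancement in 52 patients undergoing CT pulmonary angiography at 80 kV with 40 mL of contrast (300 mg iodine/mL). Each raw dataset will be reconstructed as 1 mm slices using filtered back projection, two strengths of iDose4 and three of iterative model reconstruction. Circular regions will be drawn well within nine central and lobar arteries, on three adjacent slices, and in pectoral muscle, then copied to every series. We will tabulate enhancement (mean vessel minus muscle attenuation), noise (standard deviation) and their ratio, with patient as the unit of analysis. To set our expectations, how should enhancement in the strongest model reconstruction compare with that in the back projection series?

Enhancement should be essentially the same in the strongest model reconstruction as in filtered back projection, probably within a few Hounsfield units. Noise will be much lower, so the contrast-to-noise ratio will be much higher.

Mean attenuation is set by iodine concentration and the X-ray spectrum, and both are fixed because all six series come from one acquisition. Could the iterative algorithm shift the mean as it smooths? That would matter for vessels only a few pixels wide, where edge handling affects the measured value. Our regions lie well within large arteries and are copied between series, so smoothing narrows the spread of pixel values while leaving their average nearly unchanged. Any offset common to artery and muscle also cancels on subtraction, and a few remaining units would be roughly 1% of an enhancement of several hundred.

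We will therefore average the regions within each patient, compare reconstructions as paired measurements, and read the rise in contrast-to-noise ratio as the result of noise reduction at preserved enhancement.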